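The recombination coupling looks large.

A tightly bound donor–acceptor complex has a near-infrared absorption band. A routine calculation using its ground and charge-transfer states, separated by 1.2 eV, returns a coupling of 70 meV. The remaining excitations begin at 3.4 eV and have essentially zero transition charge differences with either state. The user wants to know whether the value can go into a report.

Check first for states that mix with your pair. When local excitations lie within a few tenths of an electronvolt, two-state fragment charge difference can overstate recombination couplings 30- to 100-fold, despite fairly pure states, because the ground-state gap amplifies contamination. Separation couplings shift only up to about threefold.

Here the nearest excitation is 2.2 eV higher and shows no mixing, so keep the two-state result and report 70 meV. Published experience with this error varies, and you can verify your value by confirming that extra states leave it unchanged.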